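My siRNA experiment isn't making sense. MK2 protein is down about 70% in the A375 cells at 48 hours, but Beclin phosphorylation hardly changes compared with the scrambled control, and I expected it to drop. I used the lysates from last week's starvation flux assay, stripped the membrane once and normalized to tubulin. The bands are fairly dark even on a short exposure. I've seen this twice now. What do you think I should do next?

Rerun the lysates on a fresh membrane before repeating the knockdown. Dark bands on a short exposure may be saturated, which would hide a drop, and stripping can leave old signal behind. Load 2.5, 5, 10 and 20 µg of starved scrambled lysate to find the linear range, then compare samples there. Probe phospho-Beclin first and normalize to total Beclin, in a second color or on a duplicate gel, because tubulin won't correct for changes in Beclin abundance.

Use the samples without bafilomycin, which should be fine if kept at -80°C with phosphatase inhibitors. Bafilomycin can itself raise Beclin Ser90 phosphorylation, probably through oxidative stress. That signal may or may not depend on MK2, so it could have masked a drop if you compared drug-treated lanes.

If the result holds, the likeliest explanation is that enough kinase remains. You still have 30% of the MK2, and MK3 also phosphorylates Beclin at Ser90 (check that your antibody targets that site). Probe the same lysates for phospho-HSP27 (Ser82). If it hasn't fallen, you probably haven't reduced pathway activity enough, so knock down MK2 and MK3 together, at 10 to 20 nM each for 72 hours.

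As an independent check, add a p38 inhibitor such as 1 µM BIRB 796 an hour before and throughout starvation. If phospho-HSP27 disappears while phospho-Beclin persists, another kinase, such as AMPK, probably dominates in A375. Compare fed and starved cells throughout, since MK2 may account only for the starvation-induced increase.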